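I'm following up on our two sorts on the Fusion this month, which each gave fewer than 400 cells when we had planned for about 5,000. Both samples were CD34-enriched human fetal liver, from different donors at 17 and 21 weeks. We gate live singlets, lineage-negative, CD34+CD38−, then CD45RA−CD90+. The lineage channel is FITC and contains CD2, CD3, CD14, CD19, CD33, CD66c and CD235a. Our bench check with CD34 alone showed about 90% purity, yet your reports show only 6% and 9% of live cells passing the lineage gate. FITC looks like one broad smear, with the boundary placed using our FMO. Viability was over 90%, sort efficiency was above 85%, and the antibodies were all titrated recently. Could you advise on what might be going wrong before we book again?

The likeliest problem is that CD33 and CD66c in your lineage cocktail are staining the cells you want. Both are broadly expressed on fetal liver CD34+ cells at these ages, so neither reliably marks myeloid commitment here, and removing just one may not rescue your yield. An FMO only defines background, so it puts even dimly positive cells outside your gate.

How many of your target cells each removes needs checking with your clones. Before rebooking, run a small aliquot on an analyzer, or start with the existing files:

- Gate CD34+CD38−CD45RA−CD90+ without the lineage gate, then display FITC. Finding your missing cells in the smear confirms where they were lost. Check that CD34 purity matches your bench result too.
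- Compare the full cocktail with a version lacking both CD33 and CD66c. If possible, put each in its own channel with an FMO to see what fraction of that population it would exclude.
- If the smear persists, test the others singly, starting with CD235a, since erythroid fragments can stick to progenitors. Include Fc block to reduce nonspecific binding.

Leave both out of the sort cocktail unless the loss proves negligible. If you can't spare cells for testing, I'd omit both and exclude only clearly bright FITC events. With this much enrichment, dropping the lineage gate altogether is also reasonable.

At the next sort, record a short file first to estimate the yield, and collect the FITC-dim cells that meet your other gates in a second tube so they aren't lost to waste.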